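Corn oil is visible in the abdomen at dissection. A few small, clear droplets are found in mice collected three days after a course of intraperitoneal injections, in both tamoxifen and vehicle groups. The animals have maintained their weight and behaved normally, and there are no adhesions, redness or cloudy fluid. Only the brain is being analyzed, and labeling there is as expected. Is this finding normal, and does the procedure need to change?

Yes, this is normal, and the procedure does not need to change. Corn oil is cleared slowly from the peritoneal cavity, so a few clear droplets are expected three days after a course of injections, and some can persist for weeks. Finding them in both groups fits with leftover vehicle. It does not mean the dose was missed, because tamoxifen passes out of the oil without all of the oil having to be absorbed, and your brain labeling shows that delivery worked.

The findings that would deserve attention are the ones you have already looked for: adhesions, redness, cloudy fluid, or animals that lose weight or become hunched. If those appear in a later cohort, involve your veterinary staff and check the oil for contamination and the injection technique for gut puncture. Otherwise, the usual routine is enough, with fresh, sterile oil, a volume of around 100 microliters for an adult mouse, and alternating sides of the lower abdomen.

Oil can cause mild local inflammation and alter peritoneal macrophages even when the abdomen looks healthy. That would matter if you later studied peritoneal cells, omentum or visceral fat, in which case oral gavage would be the better route. For your brain analysis, the vehicle group already controls for the oil, and switching routes midway would only make cohorts harder to compare.

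Since the droplets in treated mice may still contain some tamoxifen, handle those carcasses under your usual tamoxifen precautions. It is also worth adding a line to the protocol saying that residual oil is expected, so the next person dissecting knows to carry on.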